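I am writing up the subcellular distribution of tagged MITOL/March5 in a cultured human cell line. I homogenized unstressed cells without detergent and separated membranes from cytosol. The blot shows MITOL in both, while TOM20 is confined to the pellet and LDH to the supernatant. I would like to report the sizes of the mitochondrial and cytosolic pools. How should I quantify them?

Repeat the fractionation with the p97/VCP inhibitor NMS-873 in the lysis buffer before you report a cytosolic pool. Overexpressed, tagged MITOL can leave mitochondria in substantial amounts during preparation while TOM20 stays behind, so your clean markers do not validate the soluble band. Continued extraction by p97 in the homogenate is a plausible cause.

Divide one harvest between buffer containing 10 µM inhibitor, as a starting dose, and buffer containing vehicle. Leave the living culture untreated, since the drug would block real relocation. Keep everything cold and move quickly. After removing nuclei, collect successive pellets at 3,000 × g and 100,000 × g. Blot equal cell equivalents, and divide the final supernatant signal by the total of all three fractions, which should match the input.

A smaller soluble share with the drug points to release after lysis. Its benefit apart from the stepwise spins has not been established, so if nothing changes, titrate it and see whether the share rises as the homogenate stands. Check any proposed cytosolic pool by imaging intact cells.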